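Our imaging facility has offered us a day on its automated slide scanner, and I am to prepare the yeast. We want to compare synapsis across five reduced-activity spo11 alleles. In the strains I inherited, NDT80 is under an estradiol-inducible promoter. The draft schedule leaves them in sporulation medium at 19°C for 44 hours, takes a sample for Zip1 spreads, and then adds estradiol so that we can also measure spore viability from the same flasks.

Until the estradiol goes in, these cells are effectively ndt80 mutants, so the schedule amounts to a long, cold prophase arrest. During that wait, some very weak alleles can go from hardly any synaptonemal complex (SC) to some in most nuclei, while others stay poor. The scanner could give me a precise ranking that is wrong for normal meiosis. Spore viability would be false reassurance, since arrest followed by release can rescue that too. Wild type changes too little to alert me.

So the main job is to rebuild the set as isogenic homozygous diploids with native NDT80 and no other block. I will keep them all at 19°C, because cooling alone can sharply weaken some alleles. Before booking the scanner, I will run a time course on each and find when Red1-positive nuclei and SC are most abundant. I will collect at that time and on either side of it.

Red1 staining will do the stage matching that the inducible promoter was meant to provide. I will have the scanner find at least 100 Red1-positive nuclei per sample, covering more spreads when necessary, and only then assess Zip1. Zero or one line means no SC, as a single line may be a polycomplex. At least two lines mean partial SC, and lines filling the nucleus mean full SC. My outputs will be (partial + full) / Red1-positive nuclei and full / (partial + full).

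I will trust the order if the flanking samples agree and it roughly matches crossing over in unarrested cultures at 19°C. For that I need a physical assay or spo13 dyads, since tetrads with four live spores can exaggerate crossing over about twofold in the weakest strains.

Continued cutting is the likely explanation for the rescue, though it is only inferred, and I do not know how large the effect is in our background. Running the inducible strains alongside would show me, and would separately answer which alleles can synapse given longer.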